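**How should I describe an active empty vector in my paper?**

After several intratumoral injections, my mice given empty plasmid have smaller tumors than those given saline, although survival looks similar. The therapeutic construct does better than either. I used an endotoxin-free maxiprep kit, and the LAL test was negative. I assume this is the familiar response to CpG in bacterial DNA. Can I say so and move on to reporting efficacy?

Writing that now could credit the sequence with the work of a contaminant. LAL detects endotoxin but misses other bacterial immunostimulants, and kit-purified vector can delay tumors even below 0.1 EU/ml. Triton X-114 extraction tends to remove most of that activity while leaving every CpG in place. The background also affects your efficacy claim, since it can inflate the benefit over saline, shrink the margin over vector, or act as an adjuvant.

Put both constructs through this procedure with endotoxin-free reagents:

1. Combine the detergent with ten volumes of pH 8.0 TE. Give it six hours at 4°C and a night at 37°C, then save the lower layer, avoiding the cloudy interface. Do this three times and refrigerate it.
2. Adjust your plasmid to 0.8 mg/ml with TE, then add pH 5.2 sodium acetate to 0.3 M.
3. Vortex with 0.03 volumes of prepared detergent and leave on ice for 15 minutes.
4. Move to 37°C for ten minutes, then spin at 400 × g for two minutes. Use a room-temperature centrifuge, or the layers will merge.
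5. Take the upper layer into a clean tube, and run steps 3 to 5 two more times.
6. Add 0.7 volumes of room-temperature isopropanol, pellet, and wash in cold 70% ethanol. Allow a day or two in TE at 4°C to dissolve, and dilute in PBS for dosing.

The essential check is in mice, because LAL may be negative both times. Compare growth curves for PBS and the same vector batch with and without extraction, matching dose and supercoiled fraction. If the delay goes away, contamination is the likely cause. If it stays, look into DNA sensing. Either way, measure efficacy against extracted vector. Any polyethylenimine formulation needs its own empty-vector complex control.

The evidence here is slim and the contaminant remains unidentified, so let your own pilot decide the wording.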